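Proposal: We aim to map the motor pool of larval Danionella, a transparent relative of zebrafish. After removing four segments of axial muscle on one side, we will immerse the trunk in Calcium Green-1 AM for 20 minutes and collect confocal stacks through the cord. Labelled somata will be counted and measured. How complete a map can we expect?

Review: Imaging depth might worry some readers, but these small larvae are transparent. My reservation is that the approach to the cells passes through their own outgrowths. Wherever outgrowths carry a marker inward, clearing the way can disconnect the intended recipients and supply others instead.

Motor axons probably provide that transport in zebrafish. I therefore suspect that this map would have gaps where axons were cut, along with interneurons wrongly included. The two errors might even yield a plausible total.

In zebrafish, an hour's bath after skin removal alone reaches some 84% of local motor neurons, on thin evidence from a surrogate dye. Start there, without assuming that the number transfers. Skin both sides under anesthesia, preserve all the muscle, and load at about 40 µM for the entire hour, protected from light. Before claiming completeness, repeat the loading with Rhod-2 AM in larvae with GFP-marked motor neurons, and count both the missed GFP cells and the dyed cells outside that population.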